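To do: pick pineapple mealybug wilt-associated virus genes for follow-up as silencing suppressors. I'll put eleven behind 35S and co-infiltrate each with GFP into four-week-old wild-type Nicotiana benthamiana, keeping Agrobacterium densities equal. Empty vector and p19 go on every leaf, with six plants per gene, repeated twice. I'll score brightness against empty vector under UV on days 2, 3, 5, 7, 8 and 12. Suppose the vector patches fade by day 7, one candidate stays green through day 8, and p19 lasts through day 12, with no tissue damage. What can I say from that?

Brightness reports GFP protein, one step removed from the messenger RNA that silencing destroys. To mislead me, the candidate would have to make the patch glow or prolong GFP some other way. The usual false glow comes from damaged tissue, and there is none. Equal Agrobacterium densities and controls on every leaf cover inoculum and leaf age. A specific effect on GFP stability or translation is possible, but much less likely than suppression when green fluorescence persists just as the vector patches fall silent. The fading vector and lasting p19 signal also show that the assay is working.

If the pattern holds across plants and repeats, I can say that this gene behaves as a suppressor of local silencing in N. benthamiana, with a weaker or shorter-lived effect than p19 under these conditions. The other ten showed no detectable local activity, and systemic suppression was not tested. Take the positive gene forward, with GFP messenger RNA and siRNA measurements as the next step in working out how it acts.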